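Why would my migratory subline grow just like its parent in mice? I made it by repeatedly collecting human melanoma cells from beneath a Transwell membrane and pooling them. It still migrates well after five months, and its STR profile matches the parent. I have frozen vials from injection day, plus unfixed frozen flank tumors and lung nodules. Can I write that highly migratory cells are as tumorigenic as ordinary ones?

A migration assay on a pool can stay strongly positive even when many of its cells are parental-like. Those cells share the STR profile and can generate nearly all the tumor tissue, so your two groups might look alike because the same cells grew in both.

You can check this with your frozen material. Compare parent and subline by DNA-content cytometry, sort any distinct peaks, and profile their copy numbers to find heritable differences. Then calculate the selected population's share as its nuclei divided by all human tumor nuclei. Do that for an injection-day vial and separately for each flank tumor and lung nodule, leaving out mouse stroma.

If the share collapses, check a second marker. Finding an amplification unique to the parental-like cells favors their takeover over chromosome loss by the selected cells. Even then, only purifying the selected cells, retesting migration and injecting them alone will show whether they can form tumors independently.

If nothing distinguishes the populations, say that the tumors' cellular origin is unknown, and consider repeating with characterized, barcoded clones.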